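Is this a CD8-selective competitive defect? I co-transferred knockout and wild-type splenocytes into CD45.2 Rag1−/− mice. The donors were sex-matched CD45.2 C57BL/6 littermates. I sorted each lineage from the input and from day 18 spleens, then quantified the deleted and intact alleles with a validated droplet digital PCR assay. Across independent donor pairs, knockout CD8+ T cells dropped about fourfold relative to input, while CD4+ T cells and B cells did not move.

Yes, that reading is sound. This pattern becomes ambiguous when the competitor comes from a CD45.1 congenic strain, whose CD8+ cells can pull ahead in these hosts without any knockout being involved. Both of your donors are CD45.2 littermates, identified by the targeted allele itself, so that background difference is absent.

Proceed normally. For each recipient and lineage, divide the final knockout/wild-type ratio by the starting ratio and take log2. Report the mean and confidence interval, accounting for shared donor pairs. You can describe a roughly fourfold CD8+ disadvantage, with no detectable effect in the other lineages.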